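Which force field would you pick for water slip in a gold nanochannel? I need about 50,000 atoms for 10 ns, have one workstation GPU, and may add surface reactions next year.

I'd use rigid TIP4P/2005 water, which has realistic viscosity, with the Heinz Lennard-Jones gold parameters from the INTERFACE force field. With a 2 fs step and long-range electrostatics, 10 ns should take hours in GROMACS, or perhaps a day or two in LAMMPS.

Slip is very sensitive to the gold/water interaction, so check binding and its variation across surface sites against DFT. Thermostat only the walls, and confirm that slip is independent of driving force. GolP-CHARMM, with its matching water model, is better if polarization or adsorbed biomolecules matter.

I wouldn't choose ReaxFF now for next year's chemistry, since it would take weeks or longer per run and may describe flow less well. When you need reactions, validate ReaxFF or a machine-learned potential on a smaller cell.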